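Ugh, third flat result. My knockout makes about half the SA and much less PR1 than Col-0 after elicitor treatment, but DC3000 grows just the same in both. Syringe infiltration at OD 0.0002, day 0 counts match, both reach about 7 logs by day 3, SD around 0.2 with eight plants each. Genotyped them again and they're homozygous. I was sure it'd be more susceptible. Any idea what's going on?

Your assay looks sound, but DC3000 may be masking a partial defect. Its coronatine dampens SA defenses even after infiltration, which could erase Col-0's advantage. With matching day zero counts and that SD, three runs would have revealed a difference of 0.3 log, so I'd change the strain.

Masking doesn't happen everywhere, so check by infiltrating coronatine-deficient DC3000 alongside its parent at your usual OD, using leaves of matching age. Count on days zero and two, and test the genotype by strain interaction over three runs. More growth in the knockout with only the deficient strain would indicate resistance that wild-type DC3000 overcomes.

Include sid2. If it exceeds Col-0 by about a log with wild-type DC3000, your assay has room to show susceptibility. If it doesn't, you may be near the plateau, so lower the inoculum tenfold.

Since your phenotype appears after elicitation, I'd test induced protection next. Infiltrate both genotypes with your elicitor (1 µM if it's flg22) or mock, challenge the same leaves 24 hours later, and count after two to three days. Col-0 typically gains a log or more of protection from flg22, so look for less in the knockout, testing the genotype by treatment interaction. Add a tenfold lower elicitor dose, as a strong one can hide a partial loss.

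If those are flat too, half the normal SA may well be enough, given that sid2 retains only about 5 to 10%. You can then reasonably report that the gene contributes to SA and PR1 induction without measurably affecting resistance under these conditions.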